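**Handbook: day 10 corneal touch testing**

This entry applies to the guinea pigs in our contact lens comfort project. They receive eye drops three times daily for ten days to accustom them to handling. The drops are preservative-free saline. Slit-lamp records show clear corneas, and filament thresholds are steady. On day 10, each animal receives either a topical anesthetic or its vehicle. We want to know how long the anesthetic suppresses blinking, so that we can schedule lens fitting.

1. Read the dosing record first, because it determines what numbness means. Guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine have injured, barely responsive corneas around day 10 and become hypersensitive by day 21, so their pain baseline must wait. These animals have received only unpreserved saline. There is no chemical injury to wait out, and testing proceeds on day 10.
2. Measure the baseline just before dosing, so that it reflects the eye's current state. Begin with 60 mm of filament and shorten by 5 mm until two of three touches produce a blink.
3. Assign anesthetic or vehicle at random and mask the tester, because calling a blink involves judgment.
4. Repeat the measurement at fixed intervals in both groups. The vehicle animals reveal any effect of repeated touching.
5. Read a shortened threshold as anesthesia, and report the time taken to return to baseline. In a healthy cornea, this ordinary interpretation is sound.
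6. Inspect the eyes afterward, since a numb surface is easily scratched.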